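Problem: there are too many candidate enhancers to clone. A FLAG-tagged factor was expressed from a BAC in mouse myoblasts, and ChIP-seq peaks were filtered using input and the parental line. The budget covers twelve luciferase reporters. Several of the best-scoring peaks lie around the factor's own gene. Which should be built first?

Remove all peaks within the BAC's full source interval before choosing reporters. Reads from the added copies align to that native region, which probably inflates background enough to pass both controls. Such calls can occupy a sizable share of a short list, and they recur in every tagged replicate. Derive the factor's motif from peaks elsewhere. Readmit a candidate only with independent support, such as a strong match near a distinct summit, provided random windows of equal size in the interval rarely match. Leave the others unresolved, then pick your twelve.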